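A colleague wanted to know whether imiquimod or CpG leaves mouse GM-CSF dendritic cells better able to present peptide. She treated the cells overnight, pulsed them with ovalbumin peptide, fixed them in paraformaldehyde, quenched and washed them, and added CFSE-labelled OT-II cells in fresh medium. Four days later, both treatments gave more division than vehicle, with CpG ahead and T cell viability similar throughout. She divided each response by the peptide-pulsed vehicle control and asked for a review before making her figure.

Her analysis is appropriate. Direct ranking becomes misleading when living GM-CSF dendritic cells share a well with T cells and a TLR7 or TLR9 agonist. They then produce nitric oxide and prostaglandin E2, which together hold back proliferation. That design calls for 40 μM L-NMMA crossed with 10 μM indomethacin, because inhibiting nitric oxide synthase alone restores little. Even then, the rescued order must be weighed against suppression in untreated wells.

Here, however, the dendritic cells were fixed and washed before meeting any T cells. They cannot sustain production of either mediator, and the washes removed whatever had accumulated overnight, along with free agonist. The responses above baseline and the even viability fit that reading. Inhibitor arms would add nothing useful.

She should keep her ratios, plot them with the variation between independent dendritic cell preparations, and report that CpG-treated cells stimulated more division under these conditions. Her figure answers the question she asked about presentation, and it can go ahead as planned.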